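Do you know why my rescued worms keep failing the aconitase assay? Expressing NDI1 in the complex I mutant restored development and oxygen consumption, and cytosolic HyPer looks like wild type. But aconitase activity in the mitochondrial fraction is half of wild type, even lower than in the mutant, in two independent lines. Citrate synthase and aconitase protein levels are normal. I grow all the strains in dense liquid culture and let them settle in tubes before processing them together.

I suspect the harvest. Dense worm pellets quickly go hypoxic and accumulate succinate, and reoxygenation can then produce superoxide that damages aconitase's iron-sulfur cluster without changing protein levels. Rescued worms should exhaust oxygen faster than the mutant, and NDI1 may add to the burst by keeping the quinone pool reduced. NDI1 may also raise ROS during the hypoxia itself, though that's uncertain in worms. It faces the matrix, where aconitase sits, and probably leaks electrons there when reduced quinone builds up and stalls it. Cytosolic HyPer could miss all this.

The next candidate is continuous matrix superoxide production caused by NDI1. Poor cluster assembly is less likely, and two lines argue against an insertion effect.

Grow all strains at low density or on plates, then split each. Collect half within a couple of minutes by filtration or a brief spin in cold buffer, and let half settle as usual. Include about 2 mM citrate in the isolation buffer to protect the cluster, assay immediately and normalize to citrate synthase. If only settled worms show the deficit, change the harvest. If neither half does, blame the dense culture. To see whether and when the matrix oxidizes, follow matrix-targeted roGFP in each strain before, during and after hypoxia.

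If both halves stay low, incubate some extract with DTT and ferrous iron under nitrogen. Recovery to similarly treated wild type supports cluster loss, though it doesn't prove superoxide caused it. I'd then try lower NDI1 expression or extra SOD-2, since rescue by SOD-2 would point to a real matrix superoxide phenotype.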